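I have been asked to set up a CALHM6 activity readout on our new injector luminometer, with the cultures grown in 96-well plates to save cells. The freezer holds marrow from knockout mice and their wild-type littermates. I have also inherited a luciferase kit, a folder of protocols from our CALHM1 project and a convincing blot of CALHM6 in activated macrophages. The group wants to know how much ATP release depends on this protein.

My first thought is to reuse the CALHM1 protocol and add EDTA for 20 minutes. But CALHM6 gives no detectable ATP release on brief calcium removal, however good the blot looks. It probably sits inside the cell until activation brings it to the surface, and a different reader cannot fix that. I need to let ATP build up for hours while the cells are being stimulated, and protect it from breakdown meanwhile.

1. I will differentiate the marrow and seed resting macrophages at about 50,000 per well, scaled by area from 150,000 in a 48-well plate. Both genotypes need the same density, since cell contact may matter.
2. I will keep them in ordinary DMEM, with its magnesium and roughly 1.8 mM calcium, and leave out any chelator.
3. At time zero I will add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, the inhibitor of ATP breakdown. Baseline wells of each genotype get just the inhibitor.
4. I will leave the plate at 37°C for three hours. Washing or feeding would throw away my signal.
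5. I will move the supernatants to a white plate, inject luciferase reagent and calibrate with nanomolar ATP in the same medium.
6. I will calculate (stimulated − baseline wild type) − (stimulated − baseline knockout).

I should be ready for a difference on the order of 10 nM, depending on volume and cell number. A little lysis could produce that much, so I will measure LDH too. I also want to see how much of an ATP spike survives three hours in our serum.

The recipe is thinly tested and my seeding density is an extrapolation, so a pilot plate comes first. If it works, I will call the release CALHM6-dependent, since I will not have shown that ATP passes through the pore itself.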